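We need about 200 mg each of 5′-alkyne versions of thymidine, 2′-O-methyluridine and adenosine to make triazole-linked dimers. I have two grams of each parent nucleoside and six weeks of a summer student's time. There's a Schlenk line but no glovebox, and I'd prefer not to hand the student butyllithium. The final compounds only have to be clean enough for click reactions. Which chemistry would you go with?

I would use Dess–Martin oxidation followed by Ohira–Bestmann homologation, which needs neither butyllithium nor a glovebox.

Silylate the hydroxyls with TBS chloride, benzoylate adenosine's amine, and free the 5′ position with cold aqueous TFA in THF. Oxidize, then treat the crude aldehyde with 1.5 to 2 equivalents of purchased Bestmann reagent and 2 to 3 of potassium carbonate in dry methanol, from 0 °C to room temperature. Keep the diazo reagent away from heat. Column the protected alkyne, check for C4′ epimerization, and deprotect with fluoride, plus ammonia for any remaining benzoyl.

Start with thymidine, trialing 100 mg, and leave adenosine until last. Pilot the 2′-O-methyluridine separately, since its uracil may react with the aldehyde. If it gives mostly polar material, try benzoylating N3 before freeing the 5′ position, and check whether the benzoyl survives the basic methanol. If base causes elimination, generate the reagent's anion before adding the aldehyde. If your linker can be longer, 5′-O-propargyl ethers avoid the aldehyde altogether.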